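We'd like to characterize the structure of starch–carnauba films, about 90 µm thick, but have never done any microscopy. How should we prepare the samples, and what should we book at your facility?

Book about three hours of assisted SEM, plus sputter coating, to see both faces and cross sections of three or four formulations. Include a wax-free control, since starch remnants can resemble wax.

- Mark the air side and dry 5 × 20 mm strips over silica gel for 48 hours, without heating or wiping them.
- With our help, snap three strips per formulation in liquid nitrogen, since cutting smears wax.
- Mount the fractured edges upright on carbon tape, alongside pieces showing each face.
- Coat with about 8 nm of gold and image at 2 to 5 kV to limit beam damage.

Fracture SEM mainly shows relief and can miss wax layers. Before calling the wax dispersed, cast films with Sudan III in the wax and check cross sections by light microscopy for stained bands at both faces.

Add polarized light for a quick look at wax crystals and ungelatinized granules, or confocal Raman if you need to identify the wax chemically.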